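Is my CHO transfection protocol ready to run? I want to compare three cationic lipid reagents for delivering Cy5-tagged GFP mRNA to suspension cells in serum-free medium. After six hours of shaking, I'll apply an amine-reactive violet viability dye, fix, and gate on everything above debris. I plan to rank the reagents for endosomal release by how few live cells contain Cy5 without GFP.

Best answer: You're interpreting cargo without product as one particular failure, while varying something that can affect cell health. Getting labelled asks much less of a cell than making protein does. If injured cells survive your gating, the harshest reagent could be ranked worst at release even when it works well in healthy cells.

There is a reason to suspect this. Ionizable lipid nanoparticles can, within hours, give HeLa cultures a damaged subpopulation with lower forward scatter, near-normal uptake and hardly any expression. The amine-reactive dye eFluor 450 can miss roughly half of it, whereas propidium iodide (PI) plus Annexin V picks up essentially all. Differences in membrane penetration may explain this. Your cells, lipids and dye could behave differently, so test them.

For each reagent, overlay treated and untreated scatter, and see where the Cy5-positive, GFP-negative events fall. Keep an aliquot unfixed, and add PI at 5 µg/mL with titrated Annexin V in calcium-containing binding buffer. Leave it for 15–30 minutes in the dark at room temperature, dilute, and run without washing.

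If scatter is unchanged and the stains agree, keep your protocol. Otherwise, rank the reagents on unstained cells in the main population, and report each reagent's damaged fraction too.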